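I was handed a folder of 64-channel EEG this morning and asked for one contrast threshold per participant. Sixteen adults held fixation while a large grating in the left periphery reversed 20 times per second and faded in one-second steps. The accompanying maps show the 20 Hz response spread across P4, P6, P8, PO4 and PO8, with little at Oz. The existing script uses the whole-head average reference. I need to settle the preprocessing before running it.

I should keep the whole-head average. I would consider subtracting the mean of Oz and its four neighbors if a central grating had produced a compact Oz peak, because that can cancel more shared background than response. But these gratings were off to the left, and the response is broad and right-sided. There is no midline peak to isolate, and moving the cluster rightward would subtract electrodes carrying much the same signal. I will repair bad channels, run the script as written and read thresholds from its z-scores.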